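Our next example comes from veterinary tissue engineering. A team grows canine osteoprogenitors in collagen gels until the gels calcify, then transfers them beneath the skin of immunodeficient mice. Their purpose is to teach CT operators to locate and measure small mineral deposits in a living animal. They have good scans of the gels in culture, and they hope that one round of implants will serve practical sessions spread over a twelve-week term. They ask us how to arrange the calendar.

First find out whether BMP-2 will be added at implantation, because the calendar depends on it. Mineral made in a dish does not necessarily keep growing in an animal. In cell-laden hydrogels under the skin, with no osteoinductive factor, it can be visible for the first three weeks and fade away after about five. Trainees late in the term could be searching for a deposit that no longer exists.

If the team wants one set of implants to last all term, they should supply BMP-2 at surgery so that bone forms. Otherwise, they should hold the practicals in weeks 1 to 3.

Be careful about those numbers. They rest on limited evidence from human cells in gelatin methacryloyl, and collagen gels can still hold mineral at four weeks without becoming bone. This team therefore needs its own pilot, with a baseline scan and weekly scans through week 5. Using a hydroxyapatite phantom and an unchanged threshold, multiply mineralized volume by mean density and divide by the baseline value. Schedule the last class before that fraction declines appreciably.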